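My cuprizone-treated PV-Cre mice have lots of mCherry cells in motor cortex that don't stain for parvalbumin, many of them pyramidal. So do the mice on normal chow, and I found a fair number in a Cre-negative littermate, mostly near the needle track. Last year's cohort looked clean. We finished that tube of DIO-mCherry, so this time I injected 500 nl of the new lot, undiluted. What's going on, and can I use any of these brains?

This looks like Cre-independent expression from too much of the new lot. The Cre-negative littermate shows that Cre isn't required, and the normal chow mice rule out cuprizone as the cause. DIO preps contain a small fraction of genomes that recombined during production, and unrecombined ones can also express weakly. Both show up where copy number is highest, near the track. The new lot may have a higher titer, more recombined genomes, or both.

Compare the two titer sheets, and confirm that the serotype, promoter and construct match. Then inject Cre-positive and Cre-negative mice with a dilution series, say 1:3, 1:10 and 1:30, including a match to last year's total dose. Around 200 to 300 nl at 1 to 3 × 10^12 vg/ml is a reasonable starting range. Use your full expression time and usual staining, since anti-mCherry amplification reveals leak that native fluorescence misses. Choose the dose that leaves the negatives essentially blank and gives about 90% PV overlap in healthy positives. If leak persists at every useful dose, send the supplier your images and ask for another lot.

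The brains are still useful for measurements that don't depend on mCherry, such as myelin staining and PV counts, preferably in the uninjected hemisphere. You can also analyze individual mCherry cells confirmed by PV staining, although cuprizone may lower PV and bias that selection toward healthier cells. Leaky cells are often dimmer, so an intensity cutoff set from the Cre-negative brain may help if applied equally to all groups. I wouldn't use these animals for anything that assumes all red cells or axons are PV, especially axon myelination, because pyramidal axons are myelinated too. The same goes for functional results if the vector carries an opsin or DREADD.

Once a lot passes, reserve enough for the whole study and freeze it in single-use aliquots.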